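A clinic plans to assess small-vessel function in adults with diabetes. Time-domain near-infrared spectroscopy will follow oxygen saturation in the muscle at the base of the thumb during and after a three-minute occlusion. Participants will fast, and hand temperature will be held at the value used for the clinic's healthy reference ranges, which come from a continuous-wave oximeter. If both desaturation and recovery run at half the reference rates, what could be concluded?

Cold hands are the familiar explanation for slow responses, but temperature is matched. Less conspicuous is that normality has been defined in one system and will be judged in another. A standard incorporates the properties of whatever it was developed on, so it expects too much wherever those properties yield less. In earthworm testing, a moisture percentage that suits artificial soil overstates the water available in natural soils, whose fine pores hold it more firmly.

The reference range is the counterpart of that percentage, and the new spectrometer is the unfamiliar soil. If it reports gentler slopes in everyone, healthy vessels will be classed as impaired, and any real impairment will be exaggerated.

Occlusion rates depend strongly on the instrument. On resting forearm, time-domain saturation falls about 4 points per minute where a continuous-wave oximeter can report 11, and recovery can differ threefold. The evidence covers few devices and the cause is unproven, so a similar gap at the thumb is only suspected. It is enough, however, to prevent attributing the result to diabetes. Measure age-matched healthy controls on the time-domain system, at the same site and probe separation, with occlusion confirmed by pulse loss. Fit desaturation over the first minute and recovery from release to the baseline crossing, and judge the patients against those values.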